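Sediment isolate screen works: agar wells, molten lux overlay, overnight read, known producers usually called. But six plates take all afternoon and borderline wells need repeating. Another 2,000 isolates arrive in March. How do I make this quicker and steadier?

I'd replace the molten overlay with reporter in broth, which removes the race against setting agar, heat damage and uneven overlay depth. It may also resolve some borderlines, since poorly diffusing antibiotics can leave a glowing rim of survivors in agar.

1. Validate it first on about 40 isolates, including producers, borderlines and negatives, alongside your current method, as the gain in accuracy depends on the reporter. Start with 100 µL per well at 5 × 10^5 CFU/mL, adding it gently to avoid dislodging colonies.
2. Fill agar plates in batches with a repeating multichannel or dispenser, and store them bagged and cold for up to two weeks.
3. Array the isolates as 96-well glycerol masters and inoculate with a pin replicator. At 80 isolates per plate, you need 25 plates, or 50 in duplicate.
4. Freeze single-use reporter aliquots from one culture, and standardise their recovery time.
5. Run staggered batches of 10 to 12 solid white plates, with breathable seals and humid incubation. Read at 24 hours, and again at 48 for slower producers.
6. Scatter controls and blanks on each plate, aiming for Z′ above 0.5. Call hits at or below the blank mean plus four blank standard deviations, since competition alone can cause partial dimming. Accept agreeing duplicates, and collect all borderlines into one weekly retest plate.

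If liquid lets motile isolates overgrow the reporter so that even known nonproducers reach background, keep the overlay, but hold one aliquot per plate at 45°C, add cells just before use and dispense from a warmed reservoir. Either way, rehearse a full batch in February to find the remaining bottleneck.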